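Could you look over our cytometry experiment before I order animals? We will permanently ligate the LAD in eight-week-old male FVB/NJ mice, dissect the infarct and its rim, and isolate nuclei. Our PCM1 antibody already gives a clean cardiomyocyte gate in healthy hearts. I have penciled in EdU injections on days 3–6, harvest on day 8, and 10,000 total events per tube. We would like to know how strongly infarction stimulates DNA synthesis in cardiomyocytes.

Move the injections to days 12–15, giving 200 µg intraperitoneally each day, and harvest on day 17. Cardiomyocyte DNA synthesis in these mice crests around that time. Your early doses would be long gone, leaving roughly a tenth of the peak signal or less, whichever instrument reads it.

Next, set your stopping rule on cardiomyocyte nuclei. Even with good timing, expect only about 0.5% positives in the rim and 2% in the infarct, although dissection will affect those figures. Keep the regions separate and acquire at least 5,500 and 1,300 gated nuclei, respectively. That gives about 25 positives each and 20% counting error, from 1/√k. Replicate across mice.

Exclude doublets strictly, since an attached interstitial nucleus can create a false positive, and verify a few hearts in sections with a Tnnt2 intronic probe. Sham cardiomyocytes should be almost blank, while labeled noncardiomyocytes confirm delivery. Remember that uptake does not prove division.

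The dates have only modest support, so add neighboring four-day windows with the same harvest delay if the exact maximum matters.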